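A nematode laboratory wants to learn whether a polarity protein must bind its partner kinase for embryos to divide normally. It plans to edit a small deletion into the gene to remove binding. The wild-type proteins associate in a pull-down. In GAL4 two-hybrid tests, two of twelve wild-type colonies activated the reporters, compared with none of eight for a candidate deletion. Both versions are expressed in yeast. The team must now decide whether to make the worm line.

Question 1. Do these data justify making the line?

They do not, because loss of binding has not been shown. Proteins that really interact may activate reporters in only about 5–20% of colonies. If the deletion still responded at one in six, eight colonies would all fail with probability (5/6)^8, or 23%. Normal embryos could then be misread as proof that binding is dispensable.

Question 2. What should the team do first?

It should patch 100 single colonies each for wild type, deletion and both empty-vector controls onto reporter and plasmid-selection media. After three to five days, it should score them together as positives over viable colonies and compare the fractions using Fisher's exact test. Pooling would erase those fractions. The prevalence of this behavior is unknown, so the wild-type count is the check on whether it applies.

Question 3. Which outcome would support the edit?

Wild type should exceed background in independent transformations while the deletion stays undetected. Zero in 100 puts the 95% upper bound near 3%, and a pull-down should confirm the loss. A recurring excess for the deletion, however small, argues for choosing another allele.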